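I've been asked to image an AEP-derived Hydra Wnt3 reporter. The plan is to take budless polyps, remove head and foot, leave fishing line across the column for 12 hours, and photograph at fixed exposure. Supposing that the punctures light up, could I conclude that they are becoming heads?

I'd be treating work begun as work completed. That inflates success whenever something downstream can still go wrong. I remember that in fly testes, the actin cones that separate sperm can travel normally without wrapping each cell in membrane.

My glowing puncture would be the moving cone, and I could end up recording future heads at wounds that simply heal. Indeed, AEP raises Wnt expression after this injury without making ectopic heads, whereas Basel and 105 do both. Fluorescence would establish only a wound response.

So before booking the microscope, I'll impale the parental stock beside Basel and count ectopic tentacles four days later. If only Basel responds, I'll move the head experiments there. For aboral heads, I'll also need to remove the oral half after 12 hours of lengthwise threading, or its regeneration will suppress them.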